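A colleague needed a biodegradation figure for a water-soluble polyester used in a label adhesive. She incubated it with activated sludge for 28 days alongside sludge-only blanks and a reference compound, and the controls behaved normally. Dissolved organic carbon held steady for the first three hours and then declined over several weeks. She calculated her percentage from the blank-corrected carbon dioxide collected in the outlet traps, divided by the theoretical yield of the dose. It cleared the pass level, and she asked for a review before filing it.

Her figure can be filed as it stands. Polymer results become misleading when the loss of dissolved carbon is counted as biodegradation, because fragments can stick to sludge or glass long after a clean three-hour check. Such a result needs oxygen uptake and dissolved carbon measured in the same bottles. Her percentage, however, comes from trapped carbon dioxide, and material that merely sticks to a surface adds nothing to the traps. She has already measured mineralization, so she should report the value with its controls and needs no further test.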